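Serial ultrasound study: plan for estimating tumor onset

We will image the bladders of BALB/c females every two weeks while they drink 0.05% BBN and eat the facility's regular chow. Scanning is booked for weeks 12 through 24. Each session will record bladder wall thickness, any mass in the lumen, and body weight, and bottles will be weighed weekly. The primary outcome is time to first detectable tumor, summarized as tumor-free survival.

A curve built from bladder scans would label many mice tumor-free while they were dying of cancer. Under these conditions, close to nine in ten evaluable animals develop carcinoma of the renal pelvis or ureter by 17–20 weeks, whereas only about one in six develops bladder cancer. Invasive upper tract disease is therefore the leading explanation for wasting and early death.

Imaging will instead begin at week 4, cover both kidneys and the ureters where visible, and end near week 17. Losses may come sooner. Chow will remain constant, as a different diet can redirect tumors to another site.

A clear scan cannot exclude cancer, and dilation cannot prove it. Every animal, including any found dead, will have both renal pelves, both complete ureters, and the bladder sectioned. Declining mice that lack invasive upper tract tumors or drank abnormally will be investigated further.

We will report onset by site. Histological upper tract incidence will equal left-positive plus right-positive minus bilateral cases, divided by mice examined, with bounds treating unexamined deaths as all negative and all positive. Because the timing is not well established, a local pilot will come first.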